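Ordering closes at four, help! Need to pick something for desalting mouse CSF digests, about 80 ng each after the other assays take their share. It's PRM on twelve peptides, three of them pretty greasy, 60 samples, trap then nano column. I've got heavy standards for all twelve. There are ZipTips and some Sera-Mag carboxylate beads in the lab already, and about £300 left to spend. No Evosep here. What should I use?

Use your trap to desalt them, and skip offline clean-up. At 80 ng, every extra surface costs peptide, especially your three greasy ones, and the trap will handle CSF salts and the usual digestion buffers. This assumes the digests contain no SDS, Triton or similar detergent.

Before four, order low-bind polypropylene plates or vials that fit your autosampler, plus the smallest pack of high-purity n-dodecyl-β-D-maltoside (DDM) to limit sticking. If the money won't cover both, get the DDM.

Add DDM to about 0.015% and spike in the heavies as early as you can, in the digestion tube, since they only correct for losses after that point. Start around 5 fmol each per injection, then adjust towards the endogenous levels. Acidify to pH 2 to 3 with TFA, spin hard and transfer once. Load in 0.1% TFA with 1 to 2% acetonitrile, washing to waste for three to five minutes at about 10 µL/min for a 300 µm cartridge. Check that your plumbing really does send that wash to waste.

If the digests do contain SDS or Triton, use your Sera-Mag beads for SP2. Bind to about 20 µg of washed beads at 95% acetonitrile or above, wash with neat acetonitrile and elute in 2% acetonitrile. If that loses the greasy three, try 0.01 to 0.1% mixed-length polyethylene glycol (PEG 200 to 8000) in the unacidified digest before binding, as it probably limits sticking. Traces remain, so keep the trap in line, and check on a spiked pool that it helps in CSF.

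The ZipTips are the fallback for detergent-free samples if the trap can't vent or its pressure keeps climbing. Elute those in 60 to 70% acetonitrile with 0.1% TFA into a little DDM, and evaporate the solvent without drying completely.

Before committing all 60, inject a spiked pool fresh and again after a day in the autosampler, followed by a blank for carryover. Watch the raw heavy areas for the greasy three, because light-to-heavy ratios can hide losses, and check that they elute clear of the late DDM peak. If they fade on standing, prepare smaller batches or try 5% acetonitrile in the vial, provided your earliest peptide still traps.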